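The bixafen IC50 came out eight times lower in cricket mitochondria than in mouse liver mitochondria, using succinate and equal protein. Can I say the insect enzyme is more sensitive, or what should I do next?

Not yet. You can say that the cricket preparation was eight times more sensitive under your conditions. The difference may well be real, but equal protein does not mean equal enzyme activity, and IC50 can depend on how much enzyme is present. Any added quinone also competes with bixafen, possibly unequally between species, and bixafen can inhibit complex III too.

I would next repeat both curves at matched uninhibited complex II activity using succinate:cytochrome c reductase, which runs on the membrane's own quinone. Use freeze-thawed mitochondria in phosphate buffer, pH 7.4, with 10 mM succinate, 0.3 mM cyanide and 3 µM rotenone. Leave out quinone, antimycin, BSA and PMS, which bypasses bixafen's binding site. Activate with succinate for ten minutes, and match temperature, DMSO and time with inhibitor. Start with 50 µM oxidized cytochrome c and read at 550 nm. Subtract the malonate-insensitive rate and check that both curves reach a similar floor.

Then titrate both species with 20 mM glycerol-3-phosphate instead of succinate, which bypasses complex II but shares the native quinone and complex III. A much higher IC50 here attributes the succinate result to complex II. If the values are close, both complexes may contribute, so assay complex II directly at 600 nm with 60 µM DCPIP, antimycin A, cyanide and several decylubiquinone concentrations.

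Bixafen is also lipophilic, so extra lipid or BSA in one preparation raises its apparent IC50. Try three protein concentrations, say 10, 30 and 90 µg/mL, provided the rates stay linear. If the IC50s rise with protein, extrapolate each to zero protein and compare those values.

Run at least three independent preparations per species, compare log IC50s, and report the ratio with its confidence interval. Including mouse heart is a cheap way to check for a liver effect, such as binding to contaminating microsomes.

If the gap survives, you can say that cricket complex II is more sensitive than mouse complex II under these assay conditions. To claim tighter binding, vary the quinone in the direct assay and estimate Ki, since different quinone affinities can shift IC50s. A claim about insects generally would need several more species.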